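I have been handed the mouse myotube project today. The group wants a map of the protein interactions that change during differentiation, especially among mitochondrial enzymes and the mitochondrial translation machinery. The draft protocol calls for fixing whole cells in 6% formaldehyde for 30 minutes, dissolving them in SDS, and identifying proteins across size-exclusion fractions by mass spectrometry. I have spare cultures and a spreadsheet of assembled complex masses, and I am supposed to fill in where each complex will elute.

I cannot simply convert those masses into fraction numbers. The column will see whatever remains covalently connected in SDS, and that can differ between compartments. Fixation that holds cytosolic and many membrane complexes can still leave the small mitoribosomal subunit and most of Complex I as monomers. I will pencil those two in as late and mark other matrix complexes as at risk. The basis is thin and comes from human cells, so I need to check it in myotubes.

My priority is a control for each compartment. I will titrate formaldehyde until blots show most tubulin beyond dimers while most GAPDH stays no larger than tetramers. That only settles the cytosol, so I will also probe a 28S protein and a Complex I matrix-arm subunit at each differentiation stage.

Next I will extract in 4% SDS, never exceeding 37 °C, and run in 0.2% SDS. A 1,000 Å column should cover about 8 kDa to 2 MDa. My standards need the same conditions because unfolding changes apparent size. The 95 °C reversal waits until fractions are collected.

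For every peak I will compute apparent mass over monomer mass. A whole complex sitting near one has probably dissociated. Void peaks and ratios up to about two stay out of the interaction map. I will also compute each complex's median pairwise Pearson correlation, but I must look at where the peak falls, since similar monomers can give a convincing score.

The spare cultures will supply a native separation. Anything intact there but monomeric after fixation and SDS was probably underlinked, although I will not know whether access or chemistry was responsible. For those complexes I will use the native profiles. I could explore other formaldehyde concentrations or an NHS-diazirine, but I will not promise the group an untested rescue.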